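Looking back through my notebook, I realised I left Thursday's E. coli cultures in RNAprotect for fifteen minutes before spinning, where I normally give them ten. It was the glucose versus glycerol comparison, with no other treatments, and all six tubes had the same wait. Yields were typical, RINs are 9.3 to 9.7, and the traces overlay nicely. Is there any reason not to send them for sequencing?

No, go ahead and send them. RNAprotect stabilises the RNA within the first few minutes, so fifteen rather than ten is harmless. All six tubes had the same wait, which keeps the glucose versus glycerol comparison fair, and your yields and RINs show the RNA is in excellent shape. Ship on dry ice and keep an aliquot of each at −80 °C for any follow-up qPCR.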